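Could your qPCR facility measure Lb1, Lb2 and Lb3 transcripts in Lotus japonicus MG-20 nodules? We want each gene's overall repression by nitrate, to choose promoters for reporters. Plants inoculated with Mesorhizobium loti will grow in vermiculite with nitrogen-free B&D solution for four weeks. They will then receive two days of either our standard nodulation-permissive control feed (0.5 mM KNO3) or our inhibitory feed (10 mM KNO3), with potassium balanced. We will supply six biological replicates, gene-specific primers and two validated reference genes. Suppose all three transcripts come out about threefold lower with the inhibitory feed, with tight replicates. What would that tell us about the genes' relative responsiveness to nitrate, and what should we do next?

Three matching threefold drops would look like equal responsiveness, but what else would produce them? The leghemoglobin genes are very similar, so cross-amplification could make three assays report one pool. The primers are gene-specific, though, and I have no reason to doubt that. A shifting normalizer would also move all three together, but two validated references make that unlikely. Potassium is balanced, and six tight replicates leave little room for noise to hide a large difference.

A general decline in nodule function could lower all three transcripts as well. That would still be a real consequence of nitrate, so it limits claims about mechanism without spoiling the measurement. Whether the promoters reproduce the transcript response is something the reporters themselves will show.

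The rival I cannot dismiss lies in the denominator. These plants spend four weeks without nitrogen, so the 0.5 mM control is itself a first exposure to nitrate. Permitting nodulation does not mean leaving transcription untouched, and nitrate signalling operates well within that concentration. Suppose one gene falls threefold at 0.5 mM while the others hold steady, and all then fall threefold between 0.5 and 10 mM. Their overall repression would be ninefold, threefold and threefold, yet I would see exactly the proposed result. I don't know that this happens, but it would change the promoter choice, and neither arm can reveal it. Sampling before treatment would confound nitrate with two days of nodule development, so the baseline must be harvested alongside the others.

I would conclude only that the genes respond similarly between 0.5 and 10 mM. I am confident this leaves overall repression unresolved, although a response to the control feed is only a risk. Run the experiment with a third, nitrate-free arm of six replicates, potassium balanced and harvested at the same time, and choose promoters from each gene's repression against that baseline.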